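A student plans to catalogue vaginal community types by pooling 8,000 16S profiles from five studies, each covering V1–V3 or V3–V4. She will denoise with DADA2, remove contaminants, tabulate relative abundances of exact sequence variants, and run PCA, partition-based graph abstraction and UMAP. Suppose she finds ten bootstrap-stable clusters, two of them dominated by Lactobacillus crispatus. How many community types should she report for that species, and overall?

Exact sequence variants work as shared features when every sample has been sequenced over the same stretch of the gene. This collection lacks that property. A single Lactobacillus crispatus strain yields one sequence from V1–V3 and another from V3–V4, and these occupy separate columns in the pooled table. Two identical communities sequenced over different regions will therefore share essentially no variants.

The effect is especially large in vaginal samples, where one species often supplies most of the reads. PCA will see samples dominated by entirely different features, and graph abstraction and UMAP will preserve that separation. Bootstrapping will find it stable because the difference is systematic, and neither denoising nor contaminant removal will repair it. The same splitting should affect the other community types represented in both regions.

Real subdivisions within L. crispatus communities are possible, but a split by region is expected even if none exists. Two biological types would need to appear within each region separately and across studies. Tabulating cluster membership against region and study would quickly distinguish these explanations.

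She should provisionally count one L. crispatus type and should not report ten overall. The likeliest reading is roughly five types, each appearing twice, although the exact total requires reanalysis because some may occur in only one set of studies. She should collapse variants to species using a common vaginal reference database, or trim all reads to the shared V3 segment and accept lower resolution, and then recluster. Since primer biases will survive either step, she should also cluster each region separately and report the types that can be matched between them.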